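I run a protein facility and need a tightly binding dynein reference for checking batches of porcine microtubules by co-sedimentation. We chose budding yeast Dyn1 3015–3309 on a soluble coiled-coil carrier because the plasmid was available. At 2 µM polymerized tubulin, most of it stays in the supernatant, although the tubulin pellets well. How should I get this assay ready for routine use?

Replace the reference before blaming the microtubules. On seryl-tRNA synthetase (SRS), those boundaries behave as the weak 89:82 stalk alignment, so poor pelleting is expected.

Graft Dyn1 3097–3220 straight onto SRS's coiled coil, using 23 outgoing and 29 return residues without linkers. Expect a Kd near 1 µM, roughly ninefold tighter. That factor is uncertain, so titrate both against one microtubule batch.

Alternatively, use the 85:82 fusion, 3019–3309, cross-linked through K3077C/A3250C and stored without reductant. Sequence either construct's junctions, because four residues can switch the alignment.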